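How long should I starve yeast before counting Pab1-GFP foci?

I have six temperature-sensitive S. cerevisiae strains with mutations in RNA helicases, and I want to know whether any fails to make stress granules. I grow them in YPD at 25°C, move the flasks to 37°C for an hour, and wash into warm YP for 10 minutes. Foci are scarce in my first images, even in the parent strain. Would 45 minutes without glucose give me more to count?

Keep the starvation at 10 minutes and cut the heating. An hour at 37°C can inhibit granule assembly even in the parent, leaving little response for a mutant to lose. Waiting longer is a poor remedy, since granules may start dispersing by 30 minutes and slow mutants get time to catch up.

Split each mid-log culture. Leave half at 25°C and resuspend half in prewarmed 37°C YPD for just 10 minutes. Wash each into YP or YPD at its own temperature, wait 10 minutes, and image at once. Count at least 100 cells per sample, blind, in three biological replicates.

Induction is the percentage with foci in YP minus that in YPD. Look for mutants whose induction drops much further on warming than the parent's does.

These timings rest on one laboratory's work, so first check that your parent keeps its induction, using holds of 0, 10, 20, 30 and 60 minutes. Retest apparently normal alleles after an hour at 33°C, and leave them unclassified until you know the helicase was inactive.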